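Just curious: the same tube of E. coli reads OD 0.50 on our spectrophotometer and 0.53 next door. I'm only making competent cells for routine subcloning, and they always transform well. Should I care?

No, a difference of 0.03, or 6%, is good agreement for two spectrophotometers, and your cells are transforming well. Keep using your usual instrument and harvesting at your usual reading.

The OD of a bacterial culture mostly measures light scattered by the cells rather than light absorbed. How much of that scattered light still reaches the detector depends on the optical layout, including the aperture size and the distance from the cuvette. Two perfectly healthy instruments can therefore agree on a dye solution and disagree on E. coli, often by much more than yours do.

For scale, a culture doubling every 25 to 30 minutes goes from 0.50 to 0.53 in a little over two minutes. If the tube was still warm, some of the difference could even be growth on the walk next door. Competent cell preparations for routine subcloning tolerate a considerably wider window than that, and chilling the cells promptly, keeping them cold and resuspending them gently matter more.

If your machine is ever busy, you can use the neighbours' with the same target and no correction. The one switch that would merit a quick comparison is to a plate reader, where the path length depends on the volume in the well and the same culture can read substantially lower.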